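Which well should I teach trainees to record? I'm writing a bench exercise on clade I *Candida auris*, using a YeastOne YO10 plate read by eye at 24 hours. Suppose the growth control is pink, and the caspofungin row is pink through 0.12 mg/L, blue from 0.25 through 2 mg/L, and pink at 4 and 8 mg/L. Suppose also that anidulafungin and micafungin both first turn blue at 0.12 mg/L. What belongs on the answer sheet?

Record caspofungin as 0.25 mg/L, using the ordinary color endpoint.

There is a known trap with this organism and plate, but it arises when the caspofungin row is pink from one end to the other. About a third of clade I *FKS1* wild types do that and falsely read above 8 mg/L, and true mutants can look the same. Those rows need reading at about 50% growth reduction. Your row turns blue at 0.25 mg/L, so it already has a usable endpoint.

Have the trainees work through it in this order.

1. Check that the drug-free well is pink, which shows that there is enough activity to read the plate.

2. Follow the caspofungin row upward from the lowest concentration and stop at the first purple or blue well. Here that is 0.25 mg/L.

3. Leave that value unchanged despite the pink at 4 and 8 mg/L. Pink returning above the endpoint doesn't raise the MIC, and you don't need to settle its cause to read the row. There is no reason to substitute a subjective, off-label estimate of growth.

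4. Read anidulafungin and micafungin by color. Do this for every isolate, because caspofungin alone can miss resistance. Either MIC above 0.25 mg/L would flag a possible mutant. Both of yours are 0.12 mg/L, so neither is flagged.

5. Check for reasons to test further. Gradient strips or *FKS1* sequencing would be worth considering if the drugs disagreed, if anidulafungin or micafungin read a borderline 0.5 mg/L, or if a patient had prior echinocandin exposure or wasn't responding. Your exercise includes none of these.

On the answer sheet, put caspofungin 0.25 mg/L, anidulafungin 0.12 mg/L and micafungin 0.12 mg/L, all read by color, with no flag for a possible mutant.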